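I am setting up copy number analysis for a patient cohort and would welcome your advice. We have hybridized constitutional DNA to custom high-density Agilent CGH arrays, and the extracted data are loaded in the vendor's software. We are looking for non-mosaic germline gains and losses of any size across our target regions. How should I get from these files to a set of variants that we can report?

Let the caller be generous, and remove false calls by amplitude afterwards. Many genuine variants cover just two to five probes and score only slightly above 6 in ADM-2, whereas extended low-level artifacts accumulate higher scores. Expect threshold 8 to discard roughly half of what is real without making the remainder much more reliable.

Repeat any array whose derivative log ratio spread is 0.3 or higher. Call at threshold 6 with centralization and GC correction, leaving Fuzzy Zero off. Set a two-probe minimum and require an absolute mean log2 ratio above 0.3.

Most importantly, count the probes at or beyond +0.5 in each gain and −0.8 in each loss. Demand at least one third, or two out of a three-probe interval.

Two readers should then view every profile, including uncalled targets, and label candidates likely, possible or unlikely. Verify independently whatever you will report.

These values rest on limited evidence. Tally the verified and disproved calls they retain locally, including small known variants, and ease the probe cutoffs if real ones fall short.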